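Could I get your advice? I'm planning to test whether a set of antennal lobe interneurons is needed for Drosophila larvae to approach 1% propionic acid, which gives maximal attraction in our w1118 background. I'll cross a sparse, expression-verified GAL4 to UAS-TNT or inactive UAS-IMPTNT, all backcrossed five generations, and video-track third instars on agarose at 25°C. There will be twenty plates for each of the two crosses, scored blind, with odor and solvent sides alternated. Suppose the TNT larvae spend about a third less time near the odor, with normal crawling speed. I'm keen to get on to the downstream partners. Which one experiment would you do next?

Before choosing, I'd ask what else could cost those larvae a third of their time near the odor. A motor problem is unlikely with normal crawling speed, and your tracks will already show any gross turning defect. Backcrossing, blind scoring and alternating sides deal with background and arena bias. But would the TNT larvae do just as badly without your driver? Neither cross can tell you. A UAS transgene can express weakly on its own, and a little active toxin in sensory neurons could blunt attraction while sparing crawling. Any leak from IMPTNT would be harmless, and backcrossing keeps the TNT insertion along with whatever it disrupts. Nor does maximal attraction in w1118 show that 1% is enough for larvae carrying that insertion. The effector strain alone could therefore account for some or all of your missing third.

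I would next cross UAS-TNT and UAS-IMPTNT each to w1118 and test those larvae at 1% alongside your original two genotypes. Move on to the partners if the silenced larvae fall below both the driverless TNT and driven IMPTNT groups, with a clearly wider gap between toxins when GAL4 is present. If driverless TNT larvae are impaired, find a concentration at which all three controls are similarly well attracted, and test silencing there.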